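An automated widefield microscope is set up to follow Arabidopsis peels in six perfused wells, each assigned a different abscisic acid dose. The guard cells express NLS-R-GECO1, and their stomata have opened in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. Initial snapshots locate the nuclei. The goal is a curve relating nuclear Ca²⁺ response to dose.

Ordinarily one would image in opening buffer, but its 20 µM CaCl₂ stimulates nuclei even with 50 mM KCl present. Write fluorescence as F = R + B + S, representing rest, buffer-driven fluctuations and hormone signal. If B averages b before dosing, normalization gives

(F − F₀)/F₀ = (S + B − b)/(R + b).

Thus even zero dose produces peaks, while true responses shrink. Recovering S/R requires eliminating B. Open stomata in complete buffer, then omit CaCl₂ for baseline and dosing. Support is narrow, so first compare undosed wells in both buffers for the entire imaging period.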